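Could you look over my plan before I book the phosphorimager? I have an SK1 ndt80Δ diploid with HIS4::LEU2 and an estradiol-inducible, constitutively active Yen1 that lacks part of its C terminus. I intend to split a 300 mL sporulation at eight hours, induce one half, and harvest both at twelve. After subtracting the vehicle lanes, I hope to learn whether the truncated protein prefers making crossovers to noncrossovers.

Your cells will still be making breaks, and Yen1 probably cuts the resulting young intermediates, displacing noncrossovers. Subtracting vehicle could therefore manufacture a crossover preference. Cross in Rec104 anchor-away, let junctions accumulate until 80–85% of cells are fully synapsed, and stop breakage with 1 µg/mL rapamycin. About an hour later, sample and add 4 µM β-estradiol. Products must hold steady with rapamycin alone, so check depletion and induce later if they climb. Within the induced culture, divide new crossovers by new noncrossovers. Unbiased cutting gives about one.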